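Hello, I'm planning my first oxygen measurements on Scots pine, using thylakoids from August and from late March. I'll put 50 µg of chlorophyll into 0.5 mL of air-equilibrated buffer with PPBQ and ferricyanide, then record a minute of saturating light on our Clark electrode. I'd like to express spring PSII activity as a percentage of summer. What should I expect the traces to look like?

Your sample will begin surrounded by plenty of the very substance you want to watch it make. In that arrangement, any reaction that uses the substance is well supplied from the outset, and it can shrink the signal or even change its sign.

Pine thylakoids have just such a reaction. They consume oxygen under illumination, more so when cold-acclimated, and your acceptors won't stop them. Expect August to rise at first and perhaps turn down after about half a minute. Expect March to fall. Your percentage would come out negative, suggesting that spring PSII is dead when it still makes oxygen.

To get a useful comparison, take the buffer to zero oxygen with nitrogen, add the sample in darkness, and keep bubbling until the oxygen that came in with it has gone, usually 8–10 seconds. Then shut off the gas, seal with no bubbles and start the light promptly. Do this for both seasons. Both should now give oxygen, with spring yielding very roughly two-fifths of summer over the minute, although your trees may differ. Take your rates from the early linear stretch.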